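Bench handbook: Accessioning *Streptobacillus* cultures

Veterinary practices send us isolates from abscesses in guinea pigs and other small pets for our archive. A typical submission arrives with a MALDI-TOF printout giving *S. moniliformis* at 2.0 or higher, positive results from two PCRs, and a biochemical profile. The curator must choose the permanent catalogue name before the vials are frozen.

1. Ask which species the sender's library holds. An unlisted sister with roughly 90% genome identity can reach 2.0, although remoter species fall well short.
2. If close relatives are absent, enter "*Streptobacillus* sp." whatever the host, with the presumptive species in the notes. This step matters most. The PCRs can amplify sisters too, and biochemistry cannot reliably distinguish them.
3. Compare nearly complete 16S with type strains, keeping the first 300 bases, where differences concentrate. Avoid a 97% or 98% cutoff, which merges species.
4. Align and join *groEL*, *recA* and *gyrB* for a bootstrapped maximum-likelihood tree with type strains and several verified isolates. Upgrade the name only for cultures inside the species cluster, since an adjacent branch may be something else.
5. For borderline cultures, calculate reciprocal average nucleotide identity. Retain "sp." if no type strain reaches the 95–96% species boundary.
6. Add verified spectra to our library and check that the nearest relative separates in scores and a dendrogram. False matches rest on little evidence, and laboratories disagree, so we need our own check.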